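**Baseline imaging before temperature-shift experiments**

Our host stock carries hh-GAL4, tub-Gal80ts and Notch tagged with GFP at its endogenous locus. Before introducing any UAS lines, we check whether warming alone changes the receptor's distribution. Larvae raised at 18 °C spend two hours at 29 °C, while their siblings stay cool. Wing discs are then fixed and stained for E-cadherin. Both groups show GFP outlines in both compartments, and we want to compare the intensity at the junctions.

A hasty measurement from one optical section could mistake the curvature of the disc for a loss of junctional Notch.

1. **Check what controls the tagged protein.** When a UAS construct is released from Gal80ts for only two hours, it can appear in isolated cells, with new Notch still in perinuclear endoplasmic reticulum. Junctional intensity would then be a poor readout. Here Notch-GFP is expressed from its own locus, independently of GAL4, so the shift starts no pulse and standard measurement is appropriate.

2. **Collect stacks spanning the junctions with identical settings.** This captures the signal wherever the epithelium bends and keeps intensities comparable.

3. **Build a mask from E-cadherin and measure background-subtracted GFP within it.** An independent channel avoids selecting only the brightest Notch.

4. **Use matching regions in larvae of the same stage.** Endogenous Notch varies across the disc and during development.

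5. **Compare warmed and cool groups with one mean per disc.** Cells within a disc are not independent replicates. Record the difference and its uncertainty as the baseline effect of warming.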